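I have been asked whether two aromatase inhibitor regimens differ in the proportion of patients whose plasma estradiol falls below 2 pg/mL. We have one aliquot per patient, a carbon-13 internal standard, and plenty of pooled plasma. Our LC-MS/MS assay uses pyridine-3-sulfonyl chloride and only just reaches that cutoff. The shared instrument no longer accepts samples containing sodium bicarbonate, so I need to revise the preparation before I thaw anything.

The peak I measure comes only from estradiol that has reacted, and how much reacts depends on the base. With 4-dimethylaminopyridine (DMAP), my first instinct, I should expect around 40% of the buffer's yield. At unchanged noise, my quantification limit would approach 5 pg/mL, leaving me unable to classify patients near the cutoff, whatever the internal standard corrects. Even dansyl chloride would lose about a third with DMAP. It works with activated aryl fluorides such as MPDNP-F, but each reagent needs its own choice.

I will use quinuclidine in acetonitrile, which should equal the buffer. I need enough free base to neutralize the released HCl, plus one equivalent if our reagent is the hydrochloride. Starting from 60 °C for 15 minutes, I will adjust base and time until the signal plateaus.

Support for this is narrow, so I will compare absolute product areas against buffer using equally spiked, identically desalted pools. After checking suppression by post-column infusion and diverting the base to waste, I must confirm quantification at 2 pg/mL in plasma. Only then can I compare regimens.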